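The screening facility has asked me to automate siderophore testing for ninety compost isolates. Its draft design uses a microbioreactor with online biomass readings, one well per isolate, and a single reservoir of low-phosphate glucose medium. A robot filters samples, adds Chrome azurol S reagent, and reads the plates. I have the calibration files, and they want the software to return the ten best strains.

The single reservoir is what I need to change first. However precise the robot is, it will miss strains that produce little on glucose but plenty on succinate. Filling the reservoir with succinate would risk missing a different group. Every isolate needs separate wells for 20 mM glucose and for succinate, plus 5 mM benzoate if capacity allows, all without added iron.

Next comes phosphate. Keeping it low simplifies dye handling but could cost well over half the yield. I will pilot about 70 mM against 7 mM on several strains, capturing biomass and endpoint pH. If full strength is more productive, the robot can mix one volume of filtrate with four of water and treat medium blanks identically. I must verify that diluted medium matches water in the assay and that weak signals survive.

For days 3, 5, and 9, the script will calculate (blank − sample)/blank at 630 nm, apply desferrioxamine B curves made in equally diluted medium, and multiply by the dilution. It will select on each strain's maximum and flag near ties.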